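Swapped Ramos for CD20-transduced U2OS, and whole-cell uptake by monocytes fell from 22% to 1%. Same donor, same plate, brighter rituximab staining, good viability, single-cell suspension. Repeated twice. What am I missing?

Target size is my best bet. Ramos cells are about 10 to 12 µm across, while rounded U2OS are nearer 20 µm, too big for most monocytes to engulf however bright the staining.

In order, I'd consider:

1. The U2OS are too large. Switch to macrophages grown for 6 to 7 days in 50 ng/mL M-CSF, and allow 2 to 4 hours. Use low-attachment plates, since U2OS will start spreading during the assay.

2. CD47 is restraining uptake. Add an Fc-silent or F(ab')2 CD47 blocker at about 10 µg/mL, with a blocker-only control.

3. Your gates exclude real events. A monocyte holding a U2OS can fall outside scatter and singlet gates drawn for Ramos, so reanalyze your existing files with wider ones, remembering that this also admits conjugates.

After regating, run both targets with monocytes and macrophages, with and without blockade, and look under the microscope. Monocytes stuck to intact U2OS, with uptake restored by macrophages, point to size. Rescue by blockade points to CD47. A membrane dye will also reveal trogocytosis, which a whole-cell readout misses.

If you need to keep monocytes, stay with Ramos or put CD20 into primary CD4+ T cells, which are smaller than monocytes. Jurkat may work, but even a T cell line such as CEM can give no uptake, probably also because of size. Results with lines vary between labs, so test any new target beside your Ramos. If you need U2OS and uptake stays low, measure trogocytosis or target loss overnight instead.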